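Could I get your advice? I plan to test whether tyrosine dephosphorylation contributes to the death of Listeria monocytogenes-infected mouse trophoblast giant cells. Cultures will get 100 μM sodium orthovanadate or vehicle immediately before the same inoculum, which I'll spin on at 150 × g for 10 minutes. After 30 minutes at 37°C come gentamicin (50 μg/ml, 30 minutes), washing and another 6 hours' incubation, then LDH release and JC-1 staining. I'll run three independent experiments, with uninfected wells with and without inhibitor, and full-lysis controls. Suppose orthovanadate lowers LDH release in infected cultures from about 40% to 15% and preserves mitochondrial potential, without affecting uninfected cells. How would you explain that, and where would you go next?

Your LDH signal begins with bacteria getting into cells, so I'd follow those first. Both arms receive the same inoculum and spin, but that only equalises contact. Listeria entry depends on tyrosine phosphorylation and actin remodelling, and your broad phosphatase inhibitor is present throughout that step. Bacteria left outside are then killed and washed away uncounted, so unequal entry would leave no trace in your uninfected or full-lysis controls.

Could that be large enough? If death roughly tracks the number of infected cells, a two- to threefold fall in entry could take you from 40% to about 15%. Vanadate could push uptake either way, but a change of that size is plausible when phosphorylation turnover is disrupted at 100 μM. Fewer intracellular bacteria would also mean less listeriolysin and less mitochondrial damage, so JC-1 would agree with LDH under either explanation.

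The LDH itself must then leave the cells, stay in the medium and react in the assay. Anything released in the first hour, along with any detached cells, is lost at the wash. Vanadate could loosen attachment, but it would take heavy losses to explain your result, and unchanged uninfected wells argue against that. Matching full-lysis totals for each condition would exclude both this and direct assay inhibition.

I would conclude that orthovanadate reduces infection-associated damage, but you couldn't yet say whether it blocks a death pathway or reduces the infection. Next, lyse parallel wells and plate for intracellular CFU straight after the gentamicin wash and again at 6 hours, and count infected cells by microscopy. Add an arm that receives vanadate only after entry, keeping low-dose gentamicin in all arms to prevent extracellular regrowth. If protection persists at matched bacterial loads, you have a case for dephosphorylation contributing to death, and can move to phosphotyrosine blots and knockdown of candidate phosphatases. If it disappears when loads are matched, the effect was on infection.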